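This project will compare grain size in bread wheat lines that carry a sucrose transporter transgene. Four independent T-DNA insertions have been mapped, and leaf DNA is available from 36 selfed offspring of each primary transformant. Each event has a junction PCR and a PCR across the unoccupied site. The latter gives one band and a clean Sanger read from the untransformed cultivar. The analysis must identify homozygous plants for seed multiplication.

Scoring every two-band plant as hemizygous could discard the very homozygotes we need. Their interrupted target is too long to amplify, which may leave the flanking primers free to copy a same-sized homeolog. The cultivar's clean read cannot exclude this, because its intact target can outcompete those copies. How often this happens is not established, so we will check each event.

1. We will align the A, B and D copies and any paralogs, checking that the primers end on distinguishing bases and enclose diagnostic differences.

2. We will attempt both junctions of every insertion and record failures.

3. We will genotype each family. With disomic inheritance, one third of carriers should be homozygous. The probability of none among n carriers is (2/3)^n, which is below 1% for twelve.

4. As the primary check, we will sequence flanking products from the two-band plants themselves and compare them with each homeolog and the genomic portion of the junction product. A target match will support hemizygosity. Consistent homeolog bases will mark a probable homozygote.

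5. Off-target reads will prompt new primers with more 3' mismatches to the homeologs, over a wider interval if needed. Suspected homozygotes must lose the band while hemizygous siblings retain it. One confirmed homozygote will become the negative control, ending routine sequencing for that assay.

6. If reads are on target and homozygotes remain absent, we will suspect the insertion, especially if a junction failed. A lethal deletion or rearrangement would be plausible but unproven. We will favor other events and will not assume Mendelian segregation for this one.

7. Before multiplication, we will run the junction PCR on about 16 unselected selfed progeny of each chosen plant. A homozygote yields no negatives, whereas a normal hemizygote yields at least one 99% of the time. Marker resistance will not substitute, since other insertions could confer it.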